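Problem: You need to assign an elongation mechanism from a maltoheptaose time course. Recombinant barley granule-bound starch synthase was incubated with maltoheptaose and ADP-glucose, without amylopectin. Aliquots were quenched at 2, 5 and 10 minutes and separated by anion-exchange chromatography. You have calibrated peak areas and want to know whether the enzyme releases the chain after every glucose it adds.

Most people first fit a Poisson distribution, which assumes all chains react equally fast. However, this enzyme looks distributive on short chains, accumulates seven-unit chains, and appears processive from about eight units, where activity roughly triples. Maltoheptaose sits on that boundary, so faster reuse of released products can imitate retention.

Repeat with maltooctaose or longer, alongside maltotriose. Measure each length's rate k at equal, subsaturating molarity, and simulate concentrations using dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Compare both reactions with this model at equal glucose incorporation. An excess early tail supports processivity without proving retention. Report each length separately.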